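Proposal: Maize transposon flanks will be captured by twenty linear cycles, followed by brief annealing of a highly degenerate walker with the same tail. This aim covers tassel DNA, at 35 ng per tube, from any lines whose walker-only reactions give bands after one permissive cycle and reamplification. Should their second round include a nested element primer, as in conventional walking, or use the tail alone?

Review: This resembles designs in which background limits itself by requiring two infrequent events where the target requires one. That is probably why a few permissive cycles normally deliver true junctions without nesting. The benefit depends on double walker priming staying too scarce to yield visible products.

For the lines in this aim, by definition, it doesn't. They give bands with no element primer present, and the permissive phase is already at its minimum. Tail-only amplification would leave those products mixed in with the junctions.

Take the conventional route. Include a nested primer lying between the first primer and the element's end, so that enrichment draws on a second stretch of known sequence, and clone the products as usual.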